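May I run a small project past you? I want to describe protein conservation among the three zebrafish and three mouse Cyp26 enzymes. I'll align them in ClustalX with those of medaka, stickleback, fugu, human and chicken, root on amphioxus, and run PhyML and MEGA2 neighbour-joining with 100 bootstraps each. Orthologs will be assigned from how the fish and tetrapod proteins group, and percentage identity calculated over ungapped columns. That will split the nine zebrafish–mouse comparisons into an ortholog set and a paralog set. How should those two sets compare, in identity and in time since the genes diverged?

What catches my eye is that zebrafish has only three Cyp26 genes despite the teleost genome duplication, so copies have been lost. Could that leave you pairing genes that aren't true orthologs? Losing a teleost duplicate wouldn't, because either copy is orthologous to the mouse gene. You would need an older duplicate pair to survive until the fish–tetrapod split, followed by opposite losses on each side, with none of your seven vertebrates keeping both. That is a lot to ask when simple inheritance of three distinct subfamilies explains the genes we see, so I'd trust well-supported A1, B1 and C1 clades.

That gives three ortholog pairs and six paralog pairs. The orthologs all date to the split between ray-finned and lobe-finned fishes, roughly 430–450 million years ago. The paralogs trace to earlier duplications, roughly 500 million years ago or more, with A1 separating first and B1 and C1 later.

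So the orthologs should be younger and more alike, at roughly 55–75% identity against 40–55% for paralogs, with the B1–C1 comparisons the closest of the paralogs.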